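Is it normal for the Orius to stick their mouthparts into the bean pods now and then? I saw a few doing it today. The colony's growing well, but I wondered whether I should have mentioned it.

Yes, that's completely normal, and there was nothing you needed to report. Orius are mainly predators, but both nymphs and adults also pierce plants for water and a few nutrients. That's one of the reasons the pods are in the cage, and with the colony growing well, it doesn't suggest they're short of food.

You may also see females pressing the tip of the abdomen against a pod, which is egg laying. The eggs are buried with only their tiny white caps showing, so check old pods with a hand lens before throwing them out. Any with eggs are worth keeping until they hatch, about four or five days at 25 °C.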